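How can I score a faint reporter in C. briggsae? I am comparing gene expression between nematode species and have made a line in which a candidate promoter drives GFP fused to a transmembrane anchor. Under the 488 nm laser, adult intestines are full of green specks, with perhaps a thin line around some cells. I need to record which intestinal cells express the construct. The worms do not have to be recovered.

Try a brief bath in 95°C water, because those specks are probably autofluorescent granules that could make negative cells look positive. In adult C. elegans, this nearly abolishes their glow, and membrane-anchored GFP generally survives in place, although soluble GFP does poorly. I know of no validation in C. briggsae, so test it first. Heat for a few seconds to a minute without chemicals, then cool promptly. Photograph heated and live animals, including nontransgenic ones, at identical settings. Score heated worms only if the specks fade and granule-free outlines keep their brightness and pattern.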